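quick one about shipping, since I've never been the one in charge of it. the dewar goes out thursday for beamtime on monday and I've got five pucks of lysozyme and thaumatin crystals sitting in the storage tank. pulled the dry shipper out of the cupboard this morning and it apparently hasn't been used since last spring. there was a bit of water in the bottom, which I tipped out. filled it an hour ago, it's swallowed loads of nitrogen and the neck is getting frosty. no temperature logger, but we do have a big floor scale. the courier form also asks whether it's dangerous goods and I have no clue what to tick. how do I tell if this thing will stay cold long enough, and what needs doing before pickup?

Use the scale, because weight loss tells you how long it will last. Keep topping up until the level stops falling, soak overnight, then pour off all free liquid and weigh it. Reweigh after 24 hours upright with the plug in. Subtract the manufacturer's empty weight from the charged weight and divide by the daily loss to get the hold time. Typical shippers hold about 3 kg and lose 0.1 to 0.2 kg daily, so check your scale can resolve that. I'd want at least ten days.

Heavy uptake and neck frost are normal during filling. A persistently cold or sweating outer body means a failed vacuum. The water matters because wet absorbent holds less nitrogen, and drying it takes days. If it's well under its specified charged weight, loses nitrogen quickly or can't be tested in time, borrow another.

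On Thursday, recharge it, transfer the pucks quickly in a precooled, secured cane, and drain all free liquid. Fit the vented plug without sealing it, and use the protective case. Ask the beamline to refill it on arrival.

With no free liquid and these harmless samples, tick no for dangerous goods. For air freight, write "Not restricted, as per IATA Special Provision A152" on the waybill, and confirm with your shipping office. Pour with goggles and cryogloves somewhere well ventilated.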